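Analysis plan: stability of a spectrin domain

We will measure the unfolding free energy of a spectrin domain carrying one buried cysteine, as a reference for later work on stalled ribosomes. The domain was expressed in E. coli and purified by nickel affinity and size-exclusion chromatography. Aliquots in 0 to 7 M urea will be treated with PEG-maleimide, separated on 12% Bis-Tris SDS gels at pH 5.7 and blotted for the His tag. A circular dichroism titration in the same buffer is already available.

Quantify the labelled and unlabelled bands at their usual heights across the blot, and fit a two-state curve over the whole urea range.

Band positions need extra attention when a chain is still joined to tRNA. On these gels, peptidyl-tRNA can run faster after incubation at intermediate urea concentrations, despite the SDS, and so slip out of a fixed box. That shift depends on the tRNA. Our domain is a purified protein with none attached, so it needs neither an RNase A series nor lane-by-lane mapping.

1. Equilibrate each aliquot in urea for at least two hours at 10 °C.
2. Add PEG-maleimide to 2 mM, incubate for ten minutes and quench with excess DTT.
3. Run and blot the samples, including one without reagent to mark the unlabelled protein. Choose an exposure within the linear range.
4. Place one row of boxes over the unlabelled band and another over the slower PEGylated band. Subtract background and calculate f = labelled/(labelled + unlabelled).
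5. Fit f = a + bK/(1 + K), with K = exp[m([urea] − C)/RT]. Here a is the folded baseline, b the amplitude, C the midpoint, m the denaturant dependence, R the gas constant and T is 283 K. Let m vary if both baselines and the transition are well sampled. The cutoff near 3 M urea used for ribosome complexes guards against their dissociation and does not apply to this sample.
6. Report the unfolding free energy, mC, with its uncertainty.
7. Compare the midpoint and free energy with those from circular dichroism at the same temperature. Agreement supports using labelling as a measure of unfolding.

If an unexpected lower band appears, we will investigate ordinary causes such as proteolysis. If a row is uneven, we will check the gel and loading conditions.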